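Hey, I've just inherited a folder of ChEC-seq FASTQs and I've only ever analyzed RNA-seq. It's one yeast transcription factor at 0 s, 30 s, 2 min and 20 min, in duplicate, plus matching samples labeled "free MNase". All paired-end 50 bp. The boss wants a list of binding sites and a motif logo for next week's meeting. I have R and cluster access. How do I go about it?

Map the cut sites, find where your factor cuts more than free MNase does, and run motif discovery on those regions. In ChEC, fragment ends mark cleavage beside the bound protein, while free MNase shows what gets cut just because it is accessible.

1. Run FastQC and trim adapters with cutadapt, since many inserts are short.
2. Align to sacCer3 (assuming S. cerevisiae) with Bowtie2. Keep proper pairs with MAPQ of at least 20, and exclude mitochondrial DNA and rDNA. Keep duplicates, because real cuts recur at the same base.
3. Make depth-normalized tracks of fragment ends. Check replicate agreement and a few known targets in IGV.
4. Build your list from 30 s, using 2 min only if the signal is weak. The 0 s sample is your baseline, and 20 min is usually dominated by background cutting. Leave out late peaks with poor motifs unless independently validated. They may be nonspecific cuts in open chromatin near real sites, which free MNase would not rule out.
5. Call candidates with MACS3, using -f BAMPE -g 1.2e7 --keep-dup all. Count fragment ends in them and use DESeq2 against time-matched free MNase, starting with twofold enrichment and adjusted p below 0.05. Estimate size factors from genome-wide bins so you don't normalize away real binding.
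6. Give MEME-ChIP 100 bp windows around the strongest few hundred summits, with unbound promoters as background. It produces the logo.

A convincing motif sits near the peak centers and matches JASPAR if the factor is known, whereas poly(A) alone usually reflects open promoters. If the peaks look messy, try ChEC-seq2's R peak caller, DoubleChEC.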